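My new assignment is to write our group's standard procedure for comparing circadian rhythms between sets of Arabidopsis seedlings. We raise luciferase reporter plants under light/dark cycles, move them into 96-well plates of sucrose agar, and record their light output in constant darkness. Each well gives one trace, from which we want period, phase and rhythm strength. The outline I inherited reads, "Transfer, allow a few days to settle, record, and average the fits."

The settling period is the first thing to remove. It sounds gentle, but additional light/dark cycles in the wells can make the later rhythms progressively more damped and their periods more scattered. On 3% sucrose with CCR2:LUC, I should allow for about an hour of delay per cycle, and for around a quarter of seedlings becoming unfittable after three. My procedure will read as follows.

1. Finish entrainment on the growth plates. Move seedlings at about six days old, toward the end of the light period, and begin recording at that dusk.
2. Give every group the same time in the wells. For different recording dates, stagger both sowing and transfer.
3. When a treatment needs time in the wells, first run solvent controls with zero, one, two and three cycles, all the same age at recording. Adopt the shortest workable stay and load extra seedlings to cover the failures seen.
4. Apply FFT nonlinear least squares to an identical window covering three or more cycles. Take phase from the second circadian peak and precision from the standard deviation of period.
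5. State the percentage of failed fits. Assign each failure a relative amplitude error (RAE) of 1 and report (sum of fitted RAEs + number of failures) / total seedlings. Higher means weaker. Simply averaging the fits would discard the worst rhythms.
6. Examine these measures and trace damping against days in the wells. If controls decline, an apparently beneficial treatment may partly be preventing that decline.

I should add that the cause is unknown, and confinement has not been cleanly distinguished from age. Support comes from a single laboratory and mostly one reporter. Anyone using constant light, sucrose-free agar or larger vessels should run step 3 before assuming the same behavior.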